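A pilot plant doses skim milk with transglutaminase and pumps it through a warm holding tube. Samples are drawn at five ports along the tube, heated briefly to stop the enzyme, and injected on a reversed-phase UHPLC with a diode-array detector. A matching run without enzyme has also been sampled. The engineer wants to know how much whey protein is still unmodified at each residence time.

The detector adds up everything eluting together, so peak area is M + X, where M comes from monomer and X from overlapping material. Dividing by the enzyme-free area, M₀, gives:

Area ratio = true survival + X/M₀.

Along the tube, cross-linking can lower M while its products probably raise X. Peaks can therefore hold steady or grow as monomer disappears. Two unknowns require a second measurement, based on a different separation principle. Run each port's sample on non-reducing SDS-PAGE, quantify the whey monomer bands by calibrated densitometry, and divide by the matching control.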